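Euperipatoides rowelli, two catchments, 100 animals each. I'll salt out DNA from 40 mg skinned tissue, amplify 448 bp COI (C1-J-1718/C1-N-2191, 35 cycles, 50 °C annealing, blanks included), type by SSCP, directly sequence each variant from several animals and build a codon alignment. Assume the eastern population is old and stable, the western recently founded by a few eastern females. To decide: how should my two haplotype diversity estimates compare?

Let's start with the mitochondria in the animals. An old, stable eastern population has had time to accumulate maternal lineages. A few founding females carry at most a few of them west, drift can remove more, and recent founding leaves little time for new mutations in 448 bp.

Now we follow that DNA into the tube. Skinning removes pigmented material that could inhibit PCR, and salting out recovers both mitochondrial and nuclear DNA. Could our broad primers then amplify a nuclear COI copy, or prey DNA? To erase the contrast, these would have to masquerade as different haplotypes in many western animals, or replace the true product in most eastern ones. With 40 mg of tissue, the animal's own mitochondrial template should dominate, and direct sequencing reads the dominant product. Prey would be conspicuously divergent, while nuclear copies would often give mixed peaks, extra bands, stops or frameshifts. An intact reading frame doesn't exclude a recent nuclear copy, but nothing here suggests one would take over.

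Next, the products go through SSCP, where two sequences can migrate together and be counted as one. At 448 bp we may miss some single-base differences, and sequencing several animals per pattern will catch common hidden variants more readily than rare ones. The east has more variants to lose, so this would probably narrow the gap. To remove it, though, the gel would have to collapse most eastern variation into a few patterns. That is unlikely, and missing rare variants barely changes a statistic driven by common ones.

We should expect clearly lower haplotype diversity in the west, with one or a few haplotypes, mostly or entirely shared with the east. For illustration, ten equally common eastern haplotypes give about 0.9, two equally common western ones give about 0.5, and a single surviving lineage gives zero.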